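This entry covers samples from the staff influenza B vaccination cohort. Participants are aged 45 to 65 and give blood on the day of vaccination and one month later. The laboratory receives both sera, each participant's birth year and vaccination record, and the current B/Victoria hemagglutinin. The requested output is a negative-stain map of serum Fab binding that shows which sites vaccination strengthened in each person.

1. Prepare trimers of the vaccine strain and of older B strains that participants probably met, including in childhood. Recalled antibodies may bind the vaccine well enough to be boosted but too weakly to remain attached as Fabs.
2. Set up both bleeds against every trimer in separate tubes. Strains are indistinguishable in stain, and without its baseline an older strain cannot reveal boosting.
3. Incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature. After size exclusion, stain at about 20 µg/mL with short, matched delays, because complexes keep dissociating.
4. Record 100,000–400,000 particles per complex, so that side views give occupancy and three-dimensional classes separate close epitopes.
5. Score gains within each trimer and merge the lists, since a boost may show on only one. Label other sites as having no detected boost.
6. Verify gains confined to older strains by competition on paired sera, because evidence for this effect is limited. When microscope time is scarce, try several participants first and keep the trimers that add sites.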